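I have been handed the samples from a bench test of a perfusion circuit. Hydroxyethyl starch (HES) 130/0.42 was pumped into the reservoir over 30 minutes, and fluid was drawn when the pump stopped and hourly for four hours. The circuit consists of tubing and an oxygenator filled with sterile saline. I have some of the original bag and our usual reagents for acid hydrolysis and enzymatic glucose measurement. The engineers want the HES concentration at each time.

Normally I would calibrate the enzymatic assay against the bag, which reads low if the starch has become more heavily substituted. In an animal, most of that shift happens during the infusion, so a total-glucose assay reads roughly 15–30% higher even in the first sample. But that takes cleavage and selective clearance of the polymer. This circuit holds only saline, with no amylase and no kidney, so my samples still match their calibrator. I will hydrolyze samples and bag standards together, run the enzymatic assay, and report the concentrations uncorrected.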